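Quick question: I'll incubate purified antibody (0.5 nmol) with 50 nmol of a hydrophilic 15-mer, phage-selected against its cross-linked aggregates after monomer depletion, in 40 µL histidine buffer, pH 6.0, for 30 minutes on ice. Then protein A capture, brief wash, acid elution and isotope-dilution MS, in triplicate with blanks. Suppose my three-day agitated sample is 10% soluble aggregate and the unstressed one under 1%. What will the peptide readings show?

Let me start with the amounts. You have 12.5 µM antibody and 1.25 mM peptide, a hundredfold excess, so even fairly weak aggregate sites should fill. The agitated sample contains about 50 pmol of antibody in aggregates and the unstressed one under 5 pmol. At roughly one site per aggregated antibody, that allows up to tens of picomoles of bound peptide, comfortably within reach of MS even after some loss in the wash. Protein A should capture monomer and soluble aggregates with accessible Fc, and acid will release the peptide for measurement.

What gives me pause is free peptide surviving a brief wash, since just 0.1% of the input is also 50 pmol. But both samples get the same peptide, total antibody and washing, so carryover adds a similar baseline to each, and your blanks estimate it. It could shrink the ratio and add scatter, but it wouldn't systematically favour the agitated sample. A hydrophilic peptide should also wash off the resin fairly well, and monomer depletion selected against binding to normal antibody.

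So, to the extent that agitation exposes the feature the peptide was selected on, I'd expect more peptide in the agitated sample's eluate, with the unstressed sample nearer the blank. Read the blank-subtracted difference as a relative measure of aggregation, and expect that shared background may keep the ratio below the tenfold or greater difference in aggregate content.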